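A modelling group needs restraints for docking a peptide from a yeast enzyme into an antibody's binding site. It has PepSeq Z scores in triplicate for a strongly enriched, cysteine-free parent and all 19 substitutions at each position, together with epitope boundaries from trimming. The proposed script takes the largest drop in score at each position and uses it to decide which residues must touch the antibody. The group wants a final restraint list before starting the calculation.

Barcode counts reflect how much of each peptide is recovered, and Z expresses that recovery relative to background. Anything affecting recovery therefore changes Z. As rough bookkeeping, write

R = variant Z / parent Z ≈ E × F × P,

where E represents epitope disruption, F represents sequence context, and P represents introducing cysteine.

In the flanks, E is 1. For substitutions other than cysteine, P is also 1, so their ratios reveal F. Expect broad scatter in both directions, without a consistent amino acid trend.

If F centres near 1, then P ≈ median R among flanking cysteine variants. Bivalent dimers would suggest P above 1, but expect P below 1, however distant the epitope. The mechanism is untested and the evidence narrow, so calculate P from this scan.

It follows that the largest drop can reflect P or F alone, creating false restraints. A critical residue should instead fail under most replacements. Select positions with mean Z below 5 for at least 12 of 19 substitutions, verify that they lie within the trimming boundaries, and use those as candidate contacts.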